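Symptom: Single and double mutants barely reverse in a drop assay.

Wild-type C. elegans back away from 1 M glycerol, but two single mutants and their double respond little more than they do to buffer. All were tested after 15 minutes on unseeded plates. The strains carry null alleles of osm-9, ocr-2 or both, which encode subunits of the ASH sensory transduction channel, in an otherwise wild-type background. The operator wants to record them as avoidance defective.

Assessment: A weak response at one time can mislead when a strain lacks a signaling inhibitor, such as an RGS protein. Excess signaling is thought to impair ASH output until food deprivation dampens it. Those strains can become hypersensitive after different waits, so they need at least a 60-minute series with wild type throughout.

These strains lack the channel that generates the sensory response. There is no excess signal for deprivation to bring down, and the standard comparison at one matched time is appropriate.

Procedure:

1. Confirm the genotypes, and grow all strains to young adulthood on well-stocked plates at the same temperature.
2. Code the plates so that the scorer does not know the strain.
3. Move animals to unseeded plates without carrying bacteria over. Stagger transfers so that each group waits the usual 15 minutes.
4. Place a drop of glycerol or buffer ahead of a forward-moving animal. Count a reversal if it begins within four seconds of contact.
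5. Score at least 40 animals per strain and solution across three days, including wild type each day. Use more if differences below about 20 percentage points matter.
6. After scoring, touch nonresponders on the front of the body, behind the nose, to confirm that they can move backward.
7. Subtract the wild-type fraction responding from each mutant fraction, and calculate a confidence interval.

Interpretation: If wild type responds well, buffer responses are low, and the mutants can back up but seldom do so for glycerol, record an avoidance defect. State the concentration and time off food. Because both singles are already near the buffer level, the assay has little room to reveal a stronger defect in the double.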